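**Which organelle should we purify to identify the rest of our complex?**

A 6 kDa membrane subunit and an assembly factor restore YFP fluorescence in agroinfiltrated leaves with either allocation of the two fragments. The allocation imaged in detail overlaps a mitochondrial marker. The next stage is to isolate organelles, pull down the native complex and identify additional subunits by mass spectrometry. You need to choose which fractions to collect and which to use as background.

**Usual approach:** Most people purify the organelle already seen and treat another as background. However, either YFP fragment can block one of a tiny protein's targeting routes while leaving strong fluorescence elsewhere. Your background fraction could then contain the native complex, and you would subtract real subunits.

**Fix:** Before fractionating, image both fragment allocations with every candidate organelle marker, alongside negative and single-fluorophore controls. Do not drop one because its tag is bulkier. Quantify overlap separately for each across three experiments. Then tag the subunit's other terminus, adding ER and Golgi markers if signal is unaccounted for. Infiltrate at a combined OD600 near 0.3, examine living cells three days later, and titrate to expose locations that depend on dose.

**Decision:** Treat every reproducibly labeled compartment as a candidate, and immunoblot clean fractions for the untagged proteins before committing to mass spectrometry. Never designate a fraction as background because one configuration left it dark. The frequency of such omissions is not established, so let the native proteins settle the choice.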